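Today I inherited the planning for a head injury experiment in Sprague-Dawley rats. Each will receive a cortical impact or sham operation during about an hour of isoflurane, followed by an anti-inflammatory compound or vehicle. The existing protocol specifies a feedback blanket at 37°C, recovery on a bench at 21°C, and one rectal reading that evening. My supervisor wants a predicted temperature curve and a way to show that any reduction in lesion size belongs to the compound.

A quick answer would draw a flat line at 37°C, perhaps add an injury fever, and miss a dip large enough to protect the brain. The evening reading could then appear to confirm it, because the rats would have rewarmed by that time.

I need to think about what happens when the blanket comes off. Anesthesia has widened the skin vessels and turned down heat production. Isoflurane leaves quickly, but normal regulation may take longer to return. On that bench I should expect even vehicle rats to bottom out around 34.5°C, roughly 45 minutes after waking. I will draw a slow recovery over a few hours and soften the mean trough a little, because the rats will reach their lows at different times.

Should I add fever? I have no evidence for it here. Even filament stroke, with its reputation for fever, can leave warmed hypertensive rats at just 37–38°C. Hypothalamic damage could change things, so I will look for a rise in our own traces. My dip estimate is also provisional, since it rests on sparse evidence from another strain without brain injury.

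First, I will pilot recovery in sham and injured rats carrying implanted loggers set to five-minute intervals. Second, I will record the air temperature on the bench beside them. Third, I will rest half of each cage on a 37°C mat for about six hours, so the animals can move on and off the heat. Fourth, I will compare treatments on each rat's lowest temperature, when it occurred, and time spent under a preset 36°C. Fifth, I will keep recording for 24 hours and prolong warming if anyone cools afterward.

I must read the absolute temperatures as well as the differences. Two equally cold groups would match, yet cooling might still strengthen the compound's effect. That interaction is unproven, but I will trust a smaller lesion only once it holds under recorded normothermia.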